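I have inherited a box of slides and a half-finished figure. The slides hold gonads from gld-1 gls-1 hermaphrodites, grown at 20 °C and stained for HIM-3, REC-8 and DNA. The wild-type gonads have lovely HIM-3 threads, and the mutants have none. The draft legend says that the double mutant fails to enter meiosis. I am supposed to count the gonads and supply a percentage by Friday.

I can't base that percentage on HIM-3. In gld-1 gls-1, HIM-3 is undetectable even though germ cells enter meiosis. Removing RNA regulators can erase a marker's signal while the transition goes ahead, so I could report a complete block when essentially every germ line has entered.

Today I'll reopen the other two channels and look, from the distal tip onward, for a strong drop in nucleoplasmic REC-8 together with crescent-shaped nuclei. Leftover REC-8 on chromosomes is fine.

I'll also pick mid-L4s, dissect them 24 hours later, and stain with anti-phospho-SUN-1, anti-REC-8 and DAPI. The antibody has to be phospho-specific, since SUN-1 itself is there before meiosis. A gonad counts as positive if nuclei past the boundary have phospho-SUN-1 at their envelopes. A stray stained nucleus won't do, as it could be dividing.

Those lovely wild-type threads only tell me that the antibody works. What settles the mutant is agreement among independent readouts. I'll give the positive fraction, name the markers and rewrite the legend to match, claiming nothing beyond entry.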